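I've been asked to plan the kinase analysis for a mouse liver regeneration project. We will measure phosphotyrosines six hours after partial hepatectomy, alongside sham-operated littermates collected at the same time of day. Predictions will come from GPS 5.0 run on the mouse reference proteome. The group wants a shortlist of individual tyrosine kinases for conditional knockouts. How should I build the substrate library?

Surgical stress and circadian variation are the obvious worries, but the time-matched shams account for them. Less obvious is that I must draw a line through many score lists and then treat what survives as separate signatures. If the lists have the same favourites, a higher line leaves me with several copies of one signature.

On human data, GPS 5.0 tyrosine sets do become more alike from a 15% to a 4% false-positive rate, with distant kinases overlapping. The favourites may be intensively studied sites, although that hasn't been established. Mouse kinases and many of their sites are conserved, so I suspect the same trend, but can't assume it. If it holds, a strict library could send us off breeding the wrong knockout.

Since I can't count on stringency to separate these kinases, I'll measure whether it does. I'll keep unfiltered scores for known mouse phosphotyrosines and cut at 15%, 9% and 4%. For each library, I'll count kinases reaching a Jaccard index (intersection over union) of about 0.5 with another, and see whether the pairs follow families. I'll also compare kinases per site at 4% with database listings, to look for study bias. If overlap climbs, I'll remove the most connected sites and recalculate, which should lower it if a common core is responsible. Then I'll use the least overlapping library with workable coverage, and shortlist unresolved kinases as groups.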